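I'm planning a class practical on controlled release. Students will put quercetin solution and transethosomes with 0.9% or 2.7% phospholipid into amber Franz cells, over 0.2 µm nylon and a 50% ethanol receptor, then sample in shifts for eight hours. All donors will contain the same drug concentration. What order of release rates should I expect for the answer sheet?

People often worry about light degrading quercetin, but your amber glass takes care of that. Less obvious is how much solid surface these small samples will meet. Molecules settle on walls and fibres, and the apparatus then leaves its mark on the data. Indocyanine green in fine tubing can image as a ring with an altered spectrum, probably because it coats the plastic.

Your equivalent wall is the nylon, which probably holds vesicles. Expect solution first, 0.9% second and 2.7% last. Students will infer that more lipid means slower release. Yet on PTFE, although the first two rates barely change, the 2.7% runs about three times faster and overtakes the 0.9%.

Have the class run all three donors on both membranes, presoaked for an hour in receptor medium, and pool about six replicates. They should compare rates and lags, then sonicate the membranes in ethanol for 15 minutes. Expect nylon to hold several percent of a vesicle dose, and PTFE about 1% or less. The answer sheet should favour PTFE, and explain that nylon's wider gap between solution and rich vesicles reflects the membrane.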